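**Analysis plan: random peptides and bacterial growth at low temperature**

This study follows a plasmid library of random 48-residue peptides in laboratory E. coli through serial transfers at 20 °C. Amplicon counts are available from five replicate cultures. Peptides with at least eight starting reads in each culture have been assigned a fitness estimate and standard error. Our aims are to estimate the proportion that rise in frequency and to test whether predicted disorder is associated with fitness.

**Unit of analysis.** We will treat sequence families as the independent observations. Near-identical variants generated during cloning or propagation can satisfy our inclusion rule in all five cultures. Since one family can constitute a fifth of the retained peptides, counting sequences could bias both estimates and understate their uncertainty.

**Defining families.** Before testing either aim, we will compute pairwise edit distances across entire peptides and perform single-linkage clustering at successive cutoffs. We will adopt a cutoff within a stable range or, failing that, examine alignments and report results at several cutoffs. Redundancy in this library is unknown, so we will report sequence totals, family totals and family sizes.

**Proportion rising.** The member with the smallest fitness standard error will stand for each family. The estimate will be significantly rising representatives divided by families, with a 95% binomial interval based on those counts.

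**Disorder.** The regression will include a random intercept for family and will be repeated on representatives alone.

**Interpretation.** Conclusions will apply to detectable families. A rise shows that a lineage exceeded the population mean, which does not establish that its peptide is beneficial.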